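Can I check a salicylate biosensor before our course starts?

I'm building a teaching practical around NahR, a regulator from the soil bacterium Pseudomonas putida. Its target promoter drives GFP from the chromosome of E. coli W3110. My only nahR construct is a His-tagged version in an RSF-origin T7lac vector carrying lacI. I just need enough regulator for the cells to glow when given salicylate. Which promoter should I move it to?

What stands out is that you need very little protein and already have the gene behind a lac operator at high copy number. Although W3110 makes no T7 polymerase, that arrangement can yield useful amounts of a regulator, adjustable with IPTG. Changing promoters first could waste a week.

Introduce the plasmid as it is. Set up cultures with 0, 3, 5, 10 and 15 µM IPTG, adding 100 and 1000 µM to see the upper range. When they reach OD600 0.6, blot for the His tag with equal total protein per lane. Start with the lowest dose giving a clear band, and measure GFP with and without salicylate. Treat empty-vector cells identically to reveal any effect of IPTG itself. They should also be the class's negative control, since some NahR may be made without induction.

The evidence for this approach is slim and may not carry over to NahR. If your blot stays blank or flat across the series, switch to a promoter that E. coli polymerase recognizes.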